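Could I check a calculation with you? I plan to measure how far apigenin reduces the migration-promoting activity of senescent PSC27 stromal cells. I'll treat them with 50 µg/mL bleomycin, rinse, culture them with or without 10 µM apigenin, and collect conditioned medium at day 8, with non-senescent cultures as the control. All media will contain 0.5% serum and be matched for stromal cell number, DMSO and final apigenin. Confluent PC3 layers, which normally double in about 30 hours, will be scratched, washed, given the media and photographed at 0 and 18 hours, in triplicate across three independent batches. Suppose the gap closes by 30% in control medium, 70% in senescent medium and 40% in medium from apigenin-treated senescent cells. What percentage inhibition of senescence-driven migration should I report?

The obvious calculation uses the extra closure caused by senescence. That is 70 − 30 = 40 points, and apigenin removes 30 of them, giving 75%. Could cell division be filling the gap instead? A 30-hour doubling time allows roughly 50% more cells in 18 hours at full speed, but confluent cells in 0.5% serum will divide much more slowly. Only the difference in growth between media would count, and that is unlikely to explain much of a 40-point change. Apigenin is matched across media, so its direct action on PC3 is shared. The calculation holds: report 75% inhibition of senescence-driven migration, with the spread across your three batches.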